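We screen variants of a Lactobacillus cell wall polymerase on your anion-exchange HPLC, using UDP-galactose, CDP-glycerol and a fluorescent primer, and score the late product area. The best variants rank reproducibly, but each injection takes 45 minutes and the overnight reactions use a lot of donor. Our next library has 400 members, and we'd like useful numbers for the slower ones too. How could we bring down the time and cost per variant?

I would screen by nucleotide release in small plate reactions and reserve HPLC for the shortlist. Four hundred injections take 300 hours, and late product area undervalues slow variants. Galactose shortens retention while glycerol phosphate lengthens it, so chains of five or so repeats can hide in the primer peak, especially once you cut the donor.

1. Shrink reactions to 5 to 10 µL in sealed plates. Start with 100 to 250 µM of each donor and about 10 µM primer, then check that the parent behaves normally. Unlabelled primer will do for the plate readout if it is cheaper.
2. Measure UDP with a luminescent assay such as UDP-Glo. Sustained release requires both transfer steps in an alternating polymer, so one readout can report overall elongation. Make the UDP standards in the complete mixture, including CDP-glycerol and some CMP, to check for interference.
3. Take an early and a late reading from separate wells, for example at 20 minutes and three hours. Calculate rates from points below about 20% donor consumption, and give only the slowest variants more enzyme or an overnight incubation.
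4. Include the parent, an inactive control and primer-free wells to reveal donor hydrolysis or unprimed synthesis. Normalise to enzyme concentration, and use a small-scale affinity purification if you currently screen lysates, which can degrade donors and UDP.
5. Validate on about 20 known variants spanning your activity range. Then run the best 20 to 40 library members by HPLC with your usual donor excess, because nucleotide release does not report chain length. Check slow ones, in both validation and screening, on a 25% polyacrylamide gel beside unreacted primer and single-donor controls, first confirming that short parent products separate from the primer.

If reagent cost matters most, a pyruvate kinase and lactate dehydrogenase assay at 340 nm gives cheap continuous rates, although it is less sensitive and also responds to contaminating CDP. If chain length is the goal, high-percentage polyacrylamide gels of the fluorescent products let you compare dozens of reactions in parallel and see short extensions.

To stay with HPLC, develop a five to ten minute method on a short column and quantify UDP and CMP by UV. Quench the whole plate together so that reactions do not continue in the autosampler.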